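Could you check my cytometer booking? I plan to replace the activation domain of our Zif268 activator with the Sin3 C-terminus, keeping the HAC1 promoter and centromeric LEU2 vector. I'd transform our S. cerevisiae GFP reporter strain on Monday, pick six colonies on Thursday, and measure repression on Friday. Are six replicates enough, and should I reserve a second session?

Both bookings borrow their timing from a protein that does a different job. When a binder with a brief recognition sequence is given a new activity, it carries that activity to all its accidental sites. Binding that cells put up with before can become costly once it turns genes off.

Here the binder has a nine-base site, expected about 90 times in the yeast genome, and Sin3 supplies the silencing. Losing expression of one essential gene could leave you with no replicates for either session.

Expect that Zif268–Sin3 colonies won't be pickable even after a week, despite your modest promoter and low copy number. Off-target repression is the probable cause, though it hasn't been mapped. Build on TetR, which allows the usual two or three days. Since Sin3 represses rather weakly there, use TetR–Tup1, with an SV40 nuclear localisation signal in the linker. Keep the HAC1 promoter and insert four tet operators into the reporter's promoter. Confirm growth in your final strain, then book one session for six colonies, alongside six carrying the modified reporter without repressor.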